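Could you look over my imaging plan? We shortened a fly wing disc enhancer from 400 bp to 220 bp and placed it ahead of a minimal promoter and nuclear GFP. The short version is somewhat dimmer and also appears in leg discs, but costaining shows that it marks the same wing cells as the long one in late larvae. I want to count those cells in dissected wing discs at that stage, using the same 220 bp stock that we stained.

What matters is that you will image the very stock you validated. Dimmer, broader expression after trimming would concern me if you were declaring the ends dispensable or rewriting them in the full enhancer, since a core that works alone can fall silent between substituted flanks. Your counts involve neither, so you need no further constructs. Go ahead and dissect larvae at the validated stage, keep the leg discs out of the field, collect stacks through each wing disc with consistent settings, and count the GFP-positive nuclei.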